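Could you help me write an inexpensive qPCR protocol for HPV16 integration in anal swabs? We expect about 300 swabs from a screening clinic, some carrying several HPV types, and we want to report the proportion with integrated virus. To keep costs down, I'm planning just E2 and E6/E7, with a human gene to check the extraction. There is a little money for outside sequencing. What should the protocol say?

Your only test for disruption sits in E2, although HPV can break elsewhere and leave that ratio normal. In cervical samples, E2 alone misses about a quarter of integrations, so your proportion would probably be too low. Covering five regions cuts cervical misses to under a tenth. Anal screening swabs with mixed types may behave differently, so the sequencing money should go on a pilot.

1. Genotype the swabs and keep those with HPV16. Check that their DNA supports a long human amplicon, since fragmentation can also lower long-product yields.

2. Design HPV16-specific amplicons of 1–2 kb for E1, E2, E4/E5, L2 and L1, together spanning E1 through L1, plus the E6/E7 reference. Give each a hydrolysis probe and standard curve, and check for cross-reaction with other types. Shorter products leave gaps and might forfeit some of the benefit.

3. Divide each region by E6/E7. Provisionally call integration if any ratio is below 0.9.

4. Run SiHa and about ten replicates of intact plasmid in human DNA. If the plasmid falls below 0.9, repair the amplification or reset the cutoff.

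5. Pilot the panel on your swabs, including 30–50 with normal E2 ratios. Compare positive and negative calls with junction sequencing, including mixed infections and drops outside E2. If ligation-mediated PCR finds no junction, repeat it and try Csp6I in place of TaqI and Sau3AI before rejecting a positive.

6. Calculate viral load from your human gene. Flag negatives above roughly 40 copies per cell, where even the cervical panel misses about a quarter of integrations.

To save money, run E2 first and add the other four regions only when it is normal. Until then, report those swabs as "no E2 disruption detected". Budget for that staged protocol, and start the full series once the pilot agrees with sequencing.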